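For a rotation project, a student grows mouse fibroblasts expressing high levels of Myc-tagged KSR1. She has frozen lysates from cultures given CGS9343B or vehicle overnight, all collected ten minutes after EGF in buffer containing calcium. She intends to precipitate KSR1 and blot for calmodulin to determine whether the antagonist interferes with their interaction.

Establish the effect of EGF alone before comparing treatments.

Question 1. How should she do that, and why?

She should measure the complex at 0, 1, 5 and 10 minutes without drug. EGF rapidly strips calmodulin from KSR1, so her existing vehicle sample probably has little binding left to lose.

Question 2. Which frozen sample should yield more calmodulin?

The antagonist sample probably will, because CGS9343B stops the release without affecting binding at rest. The difference can persist through lysis and hours with antibody. This expectation comes from a single antagonist in one overexpressing line, so she should also try an unrelated inhibitor and normal expression levels.

Question 3. What would demonstrate blocked release?

She needs fresh resting and stimulated cultures under both treatments, in at least three independent experiments. With R defined as calmodulin over precipitated KSR1 and resting vehicle set to 1, R(stimulated) − R(resting) should approach −1 for vehicle and 0 for drug, from similar baselines. Checking receptor activation tests whether the block simply lies upstream.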